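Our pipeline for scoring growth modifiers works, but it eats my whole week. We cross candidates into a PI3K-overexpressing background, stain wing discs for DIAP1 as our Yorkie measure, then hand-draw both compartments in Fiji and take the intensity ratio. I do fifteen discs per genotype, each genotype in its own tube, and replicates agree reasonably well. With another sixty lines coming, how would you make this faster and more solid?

I'd change the readout first. PI3K can raise TOR activity, which lowers DIAP1 protein apparently independently of Yorkie, so even reproducible hits may be misleading. Then automate the outlining and screen in two rounds.

1. Put a Yorkie-responsive diap1 enhancer reporter in your tester stock, plus UAS-RFP if it lacks a compartment marker. Check that yki RNAi lowers the reporter.
2. Have a Fiji macro threshold DAPI and RFP, subtract background, and export ratios with overlays to check. Never segment on the readout. Validate against your hand-scored images.
3. Screen six discs per line, after checking that six catches known modifiers with the reporter.
4. Stain carcasses in multiwell mesh baskets with one antibody mix, including PI3K with neutral RNAi and a known modifier in every batch. Separate wells are fine because your ratio is internally controlled.
5. Retest hits, including earlier ones, blind with fifteen discs from fresh crosses, with and without PI3K. Confirm with ex-lacZ and fj-lacZ. A bantam sensor won't do, since high TOR lowers bantam too.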